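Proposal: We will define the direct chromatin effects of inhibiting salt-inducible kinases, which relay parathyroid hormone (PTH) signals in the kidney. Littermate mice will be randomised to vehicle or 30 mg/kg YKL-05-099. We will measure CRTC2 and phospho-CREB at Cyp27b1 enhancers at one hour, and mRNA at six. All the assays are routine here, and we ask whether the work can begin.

Review: The word "direct" assumes that everything outside the blocked step stays put. Living systems often respond to a block, and their response becomes part of the apparent drug effect. In leaves, streptomycin stops chloroplast protein synthesis but also slows a pigment-converting enzyme made elsewhere, possibly as a reaction to interrupted repair.

Here the quantity assumed steady is circulating PTH. If it climbs, hormone-driven CREB phosphorylation will be reported as a local consequence of kinase inhibition, overstating that step's reach.

Please revise before starting. YKL-05-099 can elevate both PTH and enhancer phospho-CREB, the first probably causing the second, while SK-124 can recruit CRTC2 and elevate neither. The literature on the hormone rise is divided, so establish what your colony does. Sample PTH and the suppressor FGF23 at 30 minutes and at 1, 3, 6 and 24 hours, since normal calcium and phosphate won't exclude a change. Add SK-124 as a structurally unrelated comparator, verify that it recruits CRTC2, and limit your claim to responses seen with both inhibitors.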